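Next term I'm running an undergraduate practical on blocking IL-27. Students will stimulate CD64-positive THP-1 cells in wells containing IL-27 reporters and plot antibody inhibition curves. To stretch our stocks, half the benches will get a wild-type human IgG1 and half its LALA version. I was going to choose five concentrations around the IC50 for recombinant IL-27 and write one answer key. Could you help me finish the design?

What catches my eye is that two Fc formats will meet producers carrying Fcγ receptors. With IL-23 from these cells, wild-type antibody is some 5 to 20 times more potent than LALA in co-culture, despite matching it in a premix. Receptor-bound antibody may intercept cytokine as it is released, or the producers may ingest and remove antibody-bound cytokine. You'll need a pilot to learn whether IL-27 behaves similarly.

Before term, titrate both antibodies in the co-culture and premixed with conditioned medium. Put the pair on the same plate, use the same reporters for both assays and include an isotype control. Find when the antibody-free co-culture signal peaks, and read then.

Above all, extend the dilutions until both ends of every curve flatten. Either antibody could shift from its soluble IC50, leaving students with five points on a plateau.

If the pair separates only in co-culture, give every bench both antibodies and write the key from each format's co-culture curve. Otherwise, keep the single key and set the class dilutions from the soluble assay.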